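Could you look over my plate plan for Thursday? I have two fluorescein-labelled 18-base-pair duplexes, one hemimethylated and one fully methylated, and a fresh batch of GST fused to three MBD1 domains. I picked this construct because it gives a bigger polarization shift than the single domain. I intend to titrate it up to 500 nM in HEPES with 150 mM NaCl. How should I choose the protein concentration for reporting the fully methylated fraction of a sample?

Start at 400 mM NaCl with 1.5 µM protein. At 150 mM, expect this fusion to bind your two duplexes almost equally, probably because its extra domains strengthen nonspecific electrostatic binding. Salt suppresses that attraction but also weakens binding overall, so 500 nM is too early to stop.

Use 10–20 nM duplex in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT. Results vary between labs, so spend Thursday checking both duplexes at 150, 300 and 400 mM NaCl, with protein up to several micromolar.

Fit both dissociation constants at each salt level. Keep a condition where Kweak/Ktight is large and the fully methylated duplex still nears saturation, and set the protein near √(Kweak × Ktight). Then prepare standards containing 0–100% fully methylated duplex, read them after 10–15 minutes, and confirm linearity before interpolating samples. Competitor DNA is untested as a substitute for salt, so do not count on it to rescue your original buffer.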